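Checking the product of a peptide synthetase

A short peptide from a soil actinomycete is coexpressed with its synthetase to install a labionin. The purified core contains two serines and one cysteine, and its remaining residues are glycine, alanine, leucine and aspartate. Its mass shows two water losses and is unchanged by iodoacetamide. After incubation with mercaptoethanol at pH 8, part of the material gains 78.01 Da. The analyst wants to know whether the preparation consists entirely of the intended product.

Read this adduct as evidence of remaining dehydroalanine (Dha). A finished labionin consumes both serine-derived alkenes, whereas its isomer, lanthionine plus Dha, keeps one that can accept a thiol.

That reading needs caution when a dehydrobutyrine (Dhb) lies inside the ring, directly after the central labionin residue. Cyclization can activate such a Dhb enough for a correctly formed product to label heavily. Dhb comes from threonine, however, and this core has none, so the ordinary interpretation holds.

The negative iodoacetamide test indicates that the cysteine is already bonded, which makes lanthionine plus Dha the likely reactive species. Fragment the adduct to locate the addition. Then hydrolyze a sample of untreated peptide, derivatize it, and look for both lanthionine and labionin by LC-MS. To estimate the proportion of the unwanted isomer, follow the labeling until it levels off and calculate adduct/(adduct + unreacted), assuming that the two ionize similarly. If both cross-links are found, report the preparation as a mixture.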